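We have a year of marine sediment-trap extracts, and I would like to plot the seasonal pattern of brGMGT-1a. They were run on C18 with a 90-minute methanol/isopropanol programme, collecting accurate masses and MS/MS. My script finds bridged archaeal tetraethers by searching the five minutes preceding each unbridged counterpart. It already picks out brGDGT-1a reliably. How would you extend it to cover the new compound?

Give the branched pair its own rule, because the archaeal rule could fill your table with false zeros. On this kind of gradient, brGMGT-1a tends to follow brGDGT-1a, with two apexes delayed by around 0.4 and 0.7 minutes. Have the script search m/z 1019.994 across the following minute, including the brGDGT-1a tail, and flag matches elsewhere. Review the spectra for both apexes, since ready loss of an entire alkyl chain points to brGDGT-1b instead. Sum the confirmed areas. The spacing is not established across methods, so measure yours in a few files before processing the year.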